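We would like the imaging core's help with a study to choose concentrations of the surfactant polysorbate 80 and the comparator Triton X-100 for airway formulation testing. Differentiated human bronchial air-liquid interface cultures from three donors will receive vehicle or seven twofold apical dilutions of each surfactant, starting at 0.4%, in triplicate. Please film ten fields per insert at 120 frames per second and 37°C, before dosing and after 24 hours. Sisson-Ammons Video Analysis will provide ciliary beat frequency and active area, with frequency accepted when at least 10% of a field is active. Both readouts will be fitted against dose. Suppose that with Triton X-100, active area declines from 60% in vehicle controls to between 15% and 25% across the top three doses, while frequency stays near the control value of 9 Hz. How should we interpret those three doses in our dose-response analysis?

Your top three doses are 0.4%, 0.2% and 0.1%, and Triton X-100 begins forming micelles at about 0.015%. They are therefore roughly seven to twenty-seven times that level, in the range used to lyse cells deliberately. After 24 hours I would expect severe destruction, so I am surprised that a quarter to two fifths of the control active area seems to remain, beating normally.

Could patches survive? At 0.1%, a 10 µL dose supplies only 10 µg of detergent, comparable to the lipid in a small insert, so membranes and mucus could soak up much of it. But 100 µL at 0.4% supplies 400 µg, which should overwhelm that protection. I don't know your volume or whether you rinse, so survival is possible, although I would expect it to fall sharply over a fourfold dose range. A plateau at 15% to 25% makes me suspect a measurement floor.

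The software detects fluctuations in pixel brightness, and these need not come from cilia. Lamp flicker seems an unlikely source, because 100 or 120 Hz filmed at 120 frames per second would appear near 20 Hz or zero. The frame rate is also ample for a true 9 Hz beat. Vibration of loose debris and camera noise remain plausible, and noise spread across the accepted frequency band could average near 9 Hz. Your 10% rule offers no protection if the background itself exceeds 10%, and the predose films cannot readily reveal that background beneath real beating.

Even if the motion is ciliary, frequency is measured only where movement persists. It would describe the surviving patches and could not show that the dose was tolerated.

Can anything in the movies establish that the tissue is alive? Probably not, since detached cells might show real strokes above a destroyed sheet, while loose debris might mimic them. Either would affect area and frequency together, so the evidence has to come from outside the video.

I would collect basolateral medium for LDH at 24 hours, film, and then wash and test those same inserts with resazurin, comparing each with vehicle controls from its donor. Doing this across both dilution series measures the injury directly, whatever the dosing volume was. Where metabolism has fallen below a cutoff chosen in advance and LDH release confirms the damage, report the insert as cytotoxic and exclude it from both fits. Where the tissue survives, retain its active area, however low, and fit frequency only if beating is visible.

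For now, the top three doses should be read as suspected tissue destruction, with neither the 9 Hz nor the residual area accepted as a measure of ciliary function.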